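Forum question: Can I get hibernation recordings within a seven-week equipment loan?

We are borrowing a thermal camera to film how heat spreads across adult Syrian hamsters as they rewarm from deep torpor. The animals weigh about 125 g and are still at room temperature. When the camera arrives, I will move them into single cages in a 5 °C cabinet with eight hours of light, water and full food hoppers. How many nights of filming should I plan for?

Best answer: Possibly none, because well-fed hamsters take around three months to start. Food shortage is a strong trigger. With approval for restriction in the cold, feed normally through day 20, keeping them at 115–135 g. Then clear their hoards and give 10 g on day 21, 5 g on day 22 and 3 g daily afterward, with water throughout. Plan to film from about day 31, though that timing comes from one laboratory. Keep all three cold weeks, which appear necessary for reliable rewarming, and check breathing daily, since failed arousals can kill.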